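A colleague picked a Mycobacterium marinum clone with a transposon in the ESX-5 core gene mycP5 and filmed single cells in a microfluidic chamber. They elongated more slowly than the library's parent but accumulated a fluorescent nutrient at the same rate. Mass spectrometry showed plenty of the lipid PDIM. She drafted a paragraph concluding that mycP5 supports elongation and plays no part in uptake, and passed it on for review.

This draft may blame the gene for slow growth it did not cause, and miss an uptake role it does have. Like a deletion, an insertion that disables ESX-5 is normally tolerated only if the outer membrane is leaky. Nutrient entering through that leak could disguise an uptake defect. Mass spectrometry measures PDIM well, but a cell can make PDIM and still leak. How often this happens is unknown, so the clone needs its own test.

She should complement it, then prepare lawns of the library parent, mutant and complemented clone in at least triplicate. Each receives a disc with 200 µg ampicillin and 25 µg clavulanic acid. Once the lawns are continuous, she should compare the cleared areas.

Enlarged zones in both derivatives point to a background defect, provided complementation has restored PE_PGRS secretion. The elongation claim then stands only if complementation reverses it, and only for this background, while the uptake claim should be withdrawn. If all zones match, she should verify that the insertion really inactivates mycP5.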